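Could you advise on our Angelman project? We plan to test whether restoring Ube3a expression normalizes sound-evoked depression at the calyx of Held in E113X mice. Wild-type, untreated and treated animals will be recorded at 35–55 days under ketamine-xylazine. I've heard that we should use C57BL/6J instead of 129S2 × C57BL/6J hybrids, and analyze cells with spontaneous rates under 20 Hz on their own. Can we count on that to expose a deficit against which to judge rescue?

Yes, at that age and under that anesthetic you can. On C57BL/6J, quiet wild-type cells lose about 40% of their strength during sound, while E113X cells lose about 20% at any rate. Mixing in fast cells can roughly halve that gap, and the hybrids barely depress at all.

Breed all three groups on C57BL/6J, and record about twice as many cells as you need quiet ones. Analyze the slow and fast cells separately. Judge rescue by whether treated cells under 20 Hz move from the untreated level toward the wild-type level.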